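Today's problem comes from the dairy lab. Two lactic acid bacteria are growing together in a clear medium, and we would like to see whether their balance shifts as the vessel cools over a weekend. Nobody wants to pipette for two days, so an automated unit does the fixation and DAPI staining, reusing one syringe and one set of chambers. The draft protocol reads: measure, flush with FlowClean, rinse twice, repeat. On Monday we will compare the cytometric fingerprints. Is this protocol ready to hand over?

It is missing a number, and that number is one percent. Write in one volume of FlowClean to 99 volumes of ultrapure water, flushed through the entire sample path every cycle and chased by two ultrapure water rinses.

Leave it out, and your colleague will pour the product in straight. They will remove about as many cells as water would, and they may bring you a beautiful population shift caused by the wash. Our best explanation is that traces of enzyme and detergent work on the bacteria during staining. Would a tenfold dilution be a safe compromise? No, that can distort the picture too.

Now, this advice has not been established for every organism or machine. So overlay your DAPI and scatter plots on those from manual staining and water-only washing, and require agreement as close as that between replicates. Also follow each strain with a stained water blank, about ten times over. Carryover is the blank's concentration as a percentage of the sample before it. Budget for about one to four percent, and give up on a tenth of a percent. A faint remnant of a previously abundant population may simply be left over.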